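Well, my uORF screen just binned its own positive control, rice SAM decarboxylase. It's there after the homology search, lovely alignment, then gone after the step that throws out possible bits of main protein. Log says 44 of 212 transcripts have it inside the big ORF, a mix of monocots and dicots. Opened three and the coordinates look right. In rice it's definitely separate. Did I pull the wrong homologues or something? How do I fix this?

Your homologues are probably fine. I suspect the filter discards a family if a small fraction looks fused, or if fusions occur in distant species. Real regulatory uORFs can be joined to the main ORF in minor splice variants, as well as through transcript errors and predicted gene models. Your 21%, across monocots and dicots, is normal for SAM decarboxylase.

1. Read the rejection rule. Have it use fused / (fused + separate), with at least ten transcripts matching both ORFs. For plant RefSeq transcripts, I'd start by setting aside families at 0.3 or more, which keeps your control. In those that pass, remove the flagged transcripts individually and require separate ORFs in at least three orders.

2. Translate your three examples from the upstream AUG, since correct coordinates can hide a bad sequence. If there's no stop before the enzyme, compare with a close relative for an indel or a splice that skips it. RNA-seq reads will show whether that's real.

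3. If the stop is there, check the classification. A uORF that ends before the transcript's largest ORF begins should count as separate. Also make sure you're using the roughly 50-codon uORF's AUG, as this leader has a tiny overlapping uORF too.

The cutoff is rough and depends on your database, so rerun with other known positives, such as the bZIP11 family, and a few true N-terminal fragments as negatives. Both kinds can score just under 0.3, so review borderline families by hand and keep unresolved ones for reporter tests. Check the rest of the discard pile too, because you've probably lost other good candidates.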